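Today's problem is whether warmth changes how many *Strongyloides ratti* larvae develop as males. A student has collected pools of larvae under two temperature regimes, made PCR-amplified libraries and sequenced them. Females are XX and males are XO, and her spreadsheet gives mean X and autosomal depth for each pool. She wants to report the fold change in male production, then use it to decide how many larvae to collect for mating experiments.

A hasty fold change could compare males that never existed. PCR can under-represent AT-rich DNA, and this worm's X is about two points lower in GC than its autosomes. Females alone can give an X:autosome ratio, R, near 0.68, which 2(1 − R) reads as nearly two-thirds male.

She should first measure the ratio, b, in replicate known-female libraries prepared exactly like her pools. Laboratories' results are mixed, so she must check her own baseline. Assuming equal DNA per larva, each male fraction is 2(1 − R/b). A fold change makes sense only if its denominator clearly exceeds zero.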